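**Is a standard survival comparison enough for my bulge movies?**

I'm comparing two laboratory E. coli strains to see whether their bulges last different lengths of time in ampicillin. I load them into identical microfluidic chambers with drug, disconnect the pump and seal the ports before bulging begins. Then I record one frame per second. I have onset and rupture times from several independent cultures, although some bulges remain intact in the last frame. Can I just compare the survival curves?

Yes, that analysis suits your experiment.

The extra concern with microfluidic rupture measurements arises when medium flows past bulging cells. It can carry a bulge off its parent, after which the bulge stops enlarging and may survive a long time. Such experiments need detachment scored separately and a control with matching perfusion, especially if the alternative baseline is an agarose pad.

You disconnect the pump and seal the ports before any bulges form. Both strains therefore bulge in still medium in identical chambers, and an additional flow control would answer nothing relevant here.

Use one starting threshold for both strains, such as a radius of 0.2 μm if you can resolve it, and end each measurement at rupture. Enter bulges remaining in the final frame as right-censored, and count events lasting under a second separately. Plot Kaplan–Meier curves and use a distribution-free comparison, since these lifetimes are usually strongly skewed. For an interval on the difference, bootstrap by independent culture. You can interpret the result as a comparison between the strains under your assay conditions.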